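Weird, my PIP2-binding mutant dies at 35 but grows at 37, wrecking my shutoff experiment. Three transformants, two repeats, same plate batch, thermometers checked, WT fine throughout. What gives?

My best bet is that 37°C induces a stress response that rescues the mutant, while 35°C damages it without inducing enough help. Assuming this is yeast, heat raises plasma membrane PIP2, which could pull a weak binder back onto the membrane. Chaperone induction or cell integrity signalling could also compensate. Two degrees can be enough, and with your controls the reversal is probably real, though incubator drying and suppressors growing at 37°C are easy to exclude.

Swap the incubator settings and spot dilutions from 26°C to 39°C, with and without 1 M sorbitol. Death that follows the incubator is environmental, while sorbitol rescue suggests a wall defect. Even growth down the dilutions at 37°C favours adaptation, whereas scattered colonies suggest suppressors. Restreak the survivors at 35°C, where adapted cells should die again. If you're repressing a wild-type copy, include empty vector, since growth of that at 37°C means the shutoff leaks.

To test PIP2, see whether overexpressing Mss4, the kinase that makes it, rescues at 35°C compared with empty vector, and compare localisation of the tagged mutant at both temperatures. Even partial rescue plus restored membrane binding at 37°C would make a good case, though a severe allele may not respond. Repeat the temperature series after tagging, truncating or integrating, since the profile can change with the construct.

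For the experiment, use a water bath at 35°C, or wherever growth is worst, after confirming prompt arrest in liquid. If that is slow or variable, use an auxin degron at constant temperature, which also avoids changing PIP2 with heat.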